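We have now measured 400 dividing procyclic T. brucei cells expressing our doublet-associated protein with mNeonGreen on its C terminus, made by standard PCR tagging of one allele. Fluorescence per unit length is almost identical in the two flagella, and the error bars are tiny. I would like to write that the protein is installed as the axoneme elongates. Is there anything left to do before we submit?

Yes, you need a second construct, because extra cells cannot expose an error they all share. A C-terminal fusion can localise properly yet arrive prematurely, possibly through altered binding or loss of the gene's 3′ untranslated region. Put mNeonGreen on the N terminus, preserving that region, and repeat your measurement. Matching flagella would support your claim, whereas a brighter old flagellum would call for antibody staining of wild-type cells. The artefact's frequency is unknown, so meanwhile write, "The fusion enters growing axonemes, but later addition of the native protein is not excluded."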